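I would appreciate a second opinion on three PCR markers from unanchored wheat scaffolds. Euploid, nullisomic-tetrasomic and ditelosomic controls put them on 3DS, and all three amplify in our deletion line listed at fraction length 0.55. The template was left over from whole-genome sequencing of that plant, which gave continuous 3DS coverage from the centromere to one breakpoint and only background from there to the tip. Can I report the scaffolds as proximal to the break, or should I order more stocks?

Report all three as proximal, using the line you have. Extra stocks matter when a deletion has been characterized only under the microscope, because it may carry a small reattached piece of the distal arm. Markers on such a piece look proximal until lines with more distal breaks turn out to lack them.

Your sequencing has already addressed that possibility in the very DNA you tested. A retained piece would appear as an island of coverage beyond the breakpoint, and there is none. Presence therefore has its ordinary meaning.

Check that each product has the expected size, that the euploid was positive, and that the nullisomic and water controls were negative in the same run. Then assign the markers to the interval between the centromere and the breakpoint. Give that boundary as the assembly coordinate where coverage ends, since it is more precise than the listed 0.55, and include the coverage plot in your report. The result does not order the three scaffolds within the interval.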